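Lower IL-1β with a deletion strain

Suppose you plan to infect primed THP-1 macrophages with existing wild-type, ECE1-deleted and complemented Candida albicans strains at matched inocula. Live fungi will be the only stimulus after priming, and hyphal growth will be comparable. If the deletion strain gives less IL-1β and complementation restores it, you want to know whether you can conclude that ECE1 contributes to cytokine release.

Yes, that is the correct interpretation. A complication arises when synthetic candidalysin is reconstituted: water produces microparticles, about tenfold weaker cytotoxicity and NLRP3-dependent IL-1β release in THP-1 cells, while 1 µM from DMSO bypasses NLRP3. Reports vary by laboratory, so anyone using the powder should check their lot for particles and inhibitor sensitivity. In your wells, the fungus secretes the peptide itself, and no stock solvent is involved. Compare the strains across independent replicates in the usual way, and report that ECE1 contributes to IL-1β release.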